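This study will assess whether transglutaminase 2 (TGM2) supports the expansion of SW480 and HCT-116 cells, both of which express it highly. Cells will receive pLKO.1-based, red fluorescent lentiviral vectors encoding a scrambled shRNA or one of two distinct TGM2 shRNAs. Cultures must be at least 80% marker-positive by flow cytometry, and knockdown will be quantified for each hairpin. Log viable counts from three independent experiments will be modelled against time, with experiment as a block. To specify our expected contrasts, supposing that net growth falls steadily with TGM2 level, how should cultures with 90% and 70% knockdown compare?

Cultures with 90% knockdown should expand more slowly than those with 70% knockdown, and both should expand more slowly than the scrambled control. The two hairpins leave 10% and 30% of the original TGM2, so a steady dependence on TGM2 predicts this order in each cell line.

The contrasts will be read from the treatment-by-time interaction, since the slope of log viable count is the net growth rate. Constant differences in rate will produce gaps in log count that widen with time. If the dependence is roughly linear, the two growth-rate deficits relative to control will be in a ratio of about 9 to 7. The difference between hairpins will then be much smaller than either difference from control, and three experiments may not resolve it. Each hairpin against scrambled will therefore be the primary contrast, with their ordering as supporting evidence.

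A hairpin can also slow growth by silencing unintended genes or through general toxicity. The scrambled vector shares the burden of transduction, marker expression and hairpin processing, while the two TGM2 hairpins have different sequences and should have largely different off-targets. For such effects to explain the predicted result, both would have to impair growth independently in both lines, which is much less likely than an effect of their shared target.

Slower growth with both hairpins, greater with the deeper knockdown, will be taken as good evidence that TGM2 supports expansion of these cells.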